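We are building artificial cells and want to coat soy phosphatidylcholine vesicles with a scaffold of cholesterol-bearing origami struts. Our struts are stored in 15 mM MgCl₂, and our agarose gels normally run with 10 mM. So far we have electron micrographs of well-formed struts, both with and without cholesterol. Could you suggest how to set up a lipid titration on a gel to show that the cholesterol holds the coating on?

Eliminate magnesium from the struts, vesicles, agarose and running buffer, because it can glue even bare DNA to phosphatidylcholine. Merely salting the incubation may fail once sodium escapes the wells and magnesium enters.

Filter-exchange the struts into HEPES with 500 mM NaCl to support folding, and form the vesicles in that solution. Run your titration in ice-cold, unsupplemented 0.5× TAE. Success varies by lab, and densely packed struts may suffer, so image them again. Credit the cholesterol only if bare struts migrate unchanged at your top lipid concentration.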